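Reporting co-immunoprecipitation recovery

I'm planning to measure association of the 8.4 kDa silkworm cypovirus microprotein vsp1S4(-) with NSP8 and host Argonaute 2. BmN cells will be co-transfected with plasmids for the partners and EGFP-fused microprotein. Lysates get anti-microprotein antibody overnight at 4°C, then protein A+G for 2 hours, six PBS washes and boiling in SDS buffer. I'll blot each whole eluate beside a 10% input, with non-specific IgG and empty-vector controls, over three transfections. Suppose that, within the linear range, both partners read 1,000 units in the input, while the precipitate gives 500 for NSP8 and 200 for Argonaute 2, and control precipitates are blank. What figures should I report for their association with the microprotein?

The input represents a tenth of the lysate used for each precipitation, so 1,000 units corresponds to 10,000 units of each partner available. Because the whole eluate is loaded, recovery is 500/10,000 for NSP8 and 200/10,000 for Argonaute 2. Each is compared with its own input, so differences between the blotting antibodies cancel.

Consider what a complex experiences before that measurement. At lysis it is diluted and loses its compartment. It then spends the night in the cold, free to dissociate or acquire new partners, before passing through six washes in which any released partner is discarded. A complex with a ten-minute half-life would lose nearly nine tenths of its partner over half an hour of washing, while a stable one would lose little. Capture of the microprotein may also be incomplete. These effects can easily be severalfold and differ between partners, so recovery cannot be equated with the fraction bound in living cells. They do not alter the recovery calculation.

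The microprotein also carries an EGFP roughly three times its size. To explain these bands, EGFP would have to hold the partners through all six washes, which is unlikely for this generally inert tag. The blank controls do not strictly exclude it, since anti-microprotein antibody would not capture free EGFP. An anti-GFP precipitation comparing the fusion with EGFP alone would settle that point.

The figures to report are 5% of input recovered for NSP8 and 2% for Argonaute 2, calculated for each transfection, with no detectable recovery in controls. They should be labelled as co-immunoprecipitation recovery with the EGFP-fused microprotein under these conditions. They support association with both partners, but do not measure cellular occupancy, establish direct binding or show that NSP8 binds 2.5 times more tightly.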